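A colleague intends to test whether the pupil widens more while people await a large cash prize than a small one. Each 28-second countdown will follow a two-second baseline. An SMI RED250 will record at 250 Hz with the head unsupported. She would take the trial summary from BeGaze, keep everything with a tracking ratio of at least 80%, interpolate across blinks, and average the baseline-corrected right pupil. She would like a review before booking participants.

The design is reasonable, but the screen would let in trials with far too little pupil data. In head-free RED250 recordings processed with BeGaze, long gaps are labeled as blinks, and the tracking ratio, the reported percentage of successful tracking, does not count blinks as lost. Many such trials pass. Even one scoring close to 100% can lack about a third of one eye's signal, which here would mean interpolating roughly nine seconds of the countdown. A higher cutoff would not protect her.

My main request is that she measure the right eye's data directly, in every countdown she hopes to keep and in every matching baseline.

She should export raw timestamps, diameters and event labels. Before any interpolation or smoothing, she should count the samples that have a positive diameter and no blink label. Dividing by 7,000 for a countdown, or 500 for a baseline, gives coverage. She should also record the longest blink in each period.

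If coverage trails the ratio only by ordinary blinks of a few hundred milliseconds, her screen and normal blink removal can stand. If large shortfalls or blinks lasting seconds appear, she should add these steps, whose limits are serviceable without being proven best:

1. After the 80% screen, reject countdowns with a blink over 5,000 ms. Review coverage in the remainder, since smaller gaps add up.
2. Require each baseline to have at least 200 valid samples and no blink over 500 ms.
3. Delete zero diameters and blink samples, along with 100 ms before and after each blink.

The write-up should give the usable seconds left and the number of trials lost to each rule. Together, the blink and baseline rules can take out over a third of the trials that pass the ratio. I recommend booking participants once the raw-sample check is scripted and the session includes spare countdowns.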